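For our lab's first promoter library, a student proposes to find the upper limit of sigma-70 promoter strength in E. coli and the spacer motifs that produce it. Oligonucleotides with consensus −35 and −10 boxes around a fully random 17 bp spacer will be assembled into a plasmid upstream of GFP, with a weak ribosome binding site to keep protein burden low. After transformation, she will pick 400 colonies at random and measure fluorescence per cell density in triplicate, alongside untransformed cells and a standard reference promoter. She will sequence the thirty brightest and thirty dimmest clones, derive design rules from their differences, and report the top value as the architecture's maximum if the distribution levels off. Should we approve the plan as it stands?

The plan assumes that the strongest promoters made in the tube will reach the plate reader. At synthesis and assembly there is little reason for strength to affect recovery. After transformation, however, each promoter is active, and its host must maintain the plasmid and form a colony before anything is measured.

With both boxes at consensus and optimal spacing, many variants should be very strong. The weak ribosome binding site largely answers concerns about GFP burden, but it does not reduce transcription initiation. Limited experimental evidence suggests that very strong promoters can destabilise plasmids, notably by transcribing into replication regions, and no insulation is specified. The strongest variants could therefore give no colony, lower their copy number or survive as damaged derivatives. Random picking samples only what remains.

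At measurement, triplicates handle noise, untransformed cells give the background and the reference supplies a scale. None reveals missing clones. A distribution that levels off could thus mark what the cell and plasmid tolerate. Detector saturation is less worrying with weak translation. Sampling is a further limit, since 400 clones from about seventeen billion spacers will miss rare winners, but picking more would not recover variants that cannot grow.

At sequencing, broken boxes and shortened spacers would be visible among the dim clones and readily recognised. An intact, very strong promoter on a compromised plasmid would be more deceptive, because its spacer would be classed as weak. Some design rules could then come out backwards.

Such selection is a substantial risk, although its size in this vector is unknown. It is much more certain that the present design could not distinguish it from a true ceiling.

The plan should be approved only in revised form. The library should be built in a low-copy vector with strong terminators flanking the reporter. The assembled spacer pool should also be sequenced before transformation and compared with pooled colonies for depleted motifs, since individual sequences will rarely recur. The top value should be reported as the highest expression recovered in that host and vector, leaving the architecture's maximum open.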